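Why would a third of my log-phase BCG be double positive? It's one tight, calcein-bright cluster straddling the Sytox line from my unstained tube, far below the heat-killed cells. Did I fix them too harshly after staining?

My best bet is that these are live cells and your Sytox gate is too low. An unstained tube misses background dye binding and calcein spillover, and damaged cells would usually smear upwards and eventually lose calcein. Expect roughly 90 to 95% calcein-only in log phase, though that figure is for M. tuberculosis, so confirm it for BCG.

1. Check spillover with a calcein-only tube, fixed as usual. If it reaches the line, correct the compensation using single stains.
2. If it doesn't, suspect background Sytox binding. Draw the live gate around the whole dual-stained, untreated cluster and the dead gate around heat-killed cells, checking against a 50:50 mix. Titrate Sytox down if separation is poor.
3. Fixation is unlikely, as both stains hold when cells are pelleted and resuspended in 4% formaldehyde for 30 minutes. If regating fails, compare fixed and unfixed halves of one stained sample, if local rules allow. If only the fixed half shifts, wash before fixing or switch to a fixable amine-reactive dye.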